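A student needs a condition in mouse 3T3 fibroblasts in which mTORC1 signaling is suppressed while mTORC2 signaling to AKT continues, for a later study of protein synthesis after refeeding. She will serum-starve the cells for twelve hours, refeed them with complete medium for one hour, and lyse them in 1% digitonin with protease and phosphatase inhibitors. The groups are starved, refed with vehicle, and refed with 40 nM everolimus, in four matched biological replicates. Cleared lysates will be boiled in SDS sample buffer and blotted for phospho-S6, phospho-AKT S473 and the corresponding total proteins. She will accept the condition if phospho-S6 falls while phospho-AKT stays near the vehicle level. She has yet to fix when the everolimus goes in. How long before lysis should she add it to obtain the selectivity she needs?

Everolimus binds FKBP12, and the pair inhibits mTORC1 within minutes of forming. Assembled mTORC2 is protected because Rictor blocks the binding site. The drug also captures free mTOR, however, which prevents it from entering new mTORC2 complexes. As existing complexes turn over, AKT S473 phosphorylation can fall. This generally takes many hours, so treating throughout the twelve-hour starvation would put selectivity at risk, whereas an hour or two should not.

Adding the drug too late creates a different problem. Refeeding activates S6 kinase quickly, and any S6 phosphorylated before the drug takes hold must then be dephosphorylated. The cells would also get an early burst of mTORC1 signaling, which would muddy the later protein synthesis study. A short pretreatment avoids this, and 40 nM should be ample.

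Could a short exposure still disturb AKT? S6 kinase normally restrains signaling through IRS1 and Rictor, so inhibiting it can raise phospho-AKT. A modest rise would therefore be unsurprising and would still mean that mTORC2 is working. Her comparison with vehicle will show its size.

The detergent might seem another concern, since detergents differ in how well they preserve mTOR complexes. But she is measuring phosphates attached in living cells, protected by inhibitors and then read after boiling in SDS. Whether the complexes survive in digitonin does not affect the timing.

Finally, the serum in complete medium also activates ERK and RSK, and RSK can phosphorylate S6 at S235/236 despite mTORC1 inhibition. An antibody to those sites could make a sufficient treatment look too short, so she should use one against S240/244.

She should add everolimus 30 minutes before refeeding and include it at 40 nM in the refeeding medium, treating the vehicle group on the same schedule. That is 90 minutes before lysis, and it is very likely to give the selectivity she needs.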